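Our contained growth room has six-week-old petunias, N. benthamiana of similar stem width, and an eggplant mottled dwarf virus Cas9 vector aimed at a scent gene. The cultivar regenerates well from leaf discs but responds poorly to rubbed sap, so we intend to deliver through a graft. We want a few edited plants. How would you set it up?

You have a connection that can be built in either direction, and a tempting argument for one of them: growing shoots import phloem sap, so the recipient belongs on top. But predicting where material travels doesn't predict how widely an infection establishes.

Trusting that argument could cost you most of your edits. Tobacco, on modest evidence, edits roughly threefold better as the rootstock, probably because more of it gets infected. Petunia may or may not agree.

Build both arrangements, keeping leaves and axillary buds on the petunia stocks. Heal for seven days at 27°C and 80% humidity, then inoculate two N. benthamiana leaves per graft. Sequence young petunia leaves once they are systemically infected, and choose by indel frequency. Tobacco yields edited plants at about half its leaf figure, apparently because infected cells regenerate poorly, so raise at least twice the petunia shoots your reads suggest and genotype each.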